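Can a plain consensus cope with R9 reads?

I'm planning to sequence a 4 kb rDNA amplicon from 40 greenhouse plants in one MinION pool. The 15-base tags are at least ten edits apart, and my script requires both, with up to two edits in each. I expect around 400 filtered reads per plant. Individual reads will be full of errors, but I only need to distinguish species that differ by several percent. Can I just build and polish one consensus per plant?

Yes. Consensus calling will outvote most of the ordinary read errors in your setup.

Relying on it goes wrong when people relax tag matching to collect more reads. With tags like yours and R9 plant rDNA in a taxonomically broad pool, a four-edit allowance mixes taxa within samples and makes the consensus roughly ten times less accurate. Your script requires both tags and stops at two edits, so you already have the strict assignment under which consensus calling works well.

Filter on quality and length as usual. Quality above 13 and length above 3 kb would suit your amplicon. Then align each plant's reads, call the consensus and polish it. Expect a remaining error near 0.2%, or about eight positions in 4 kb, which is far below the differences you want to resolve. Your expected depth is also well above both the minimum of 30 filtered reads and the planning target of 100.

Keep your script as it is and build the consensuses.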